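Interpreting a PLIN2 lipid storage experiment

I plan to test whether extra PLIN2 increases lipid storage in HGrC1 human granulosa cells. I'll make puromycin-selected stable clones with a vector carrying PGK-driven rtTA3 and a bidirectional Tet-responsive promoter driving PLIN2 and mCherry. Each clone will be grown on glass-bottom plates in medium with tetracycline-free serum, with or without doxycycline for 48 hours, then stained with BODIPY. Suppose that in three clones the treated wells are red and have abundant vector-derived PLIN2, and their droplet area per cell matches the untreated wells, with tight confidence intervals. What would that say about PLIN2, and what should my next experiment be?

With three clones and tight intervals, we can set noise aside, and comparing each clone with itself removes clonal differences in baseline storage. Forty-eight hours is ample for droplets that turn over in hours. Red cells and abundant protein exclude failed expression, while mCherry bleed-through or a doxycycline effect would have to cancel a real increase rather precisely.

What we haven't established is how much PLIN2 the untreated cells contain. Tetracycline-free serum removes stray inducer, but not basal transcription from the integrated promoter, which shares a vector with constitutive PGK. The host is HGrC1, an immortalised line, so our vector is not the first construct these cells have received. Could anything left from their derivation act on a Tet promoter? The answer cannot be reasoned from the design and comes from limited experimental evidence on the line: it was immortalised with a Tet-Off system and still expresses tTA. A Tet reporter lacking rtTA, put into parental cells, would reveal this by lighting up without drug.

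The consequence does follow. tTA binds the same operators when doxycycline is absent, and tetracycline-free serum leaves it fully active. Adding doxycycline releases tTA while engaging rtTA3, probably with little net change. We should therefore expect the untreated wells to be red and rich in PLIN2 too, and droplets could match whether or not PLIN2 promotes storage.

The result says essentially nothing about PLIN2, because both arms probably overexpress it. Next, treat the vector as constitutive and compare several PLIN2 clones with identically selected mCherry-only clones, without doxycycline. Blot PLIN2 to confirm that the groups really differ.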